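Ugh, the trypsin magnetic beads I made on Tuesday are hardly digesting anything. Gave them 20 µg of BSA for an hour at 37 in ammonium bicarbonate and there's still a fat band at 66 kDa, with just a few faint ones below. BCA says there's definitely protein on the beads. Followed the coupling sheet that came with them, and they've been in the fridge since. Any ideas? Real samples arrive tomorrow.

My bet is the BSA, if it went in folded, because native BSA resists trypsin. Heat it with 5 mM DTT at 60 °C for 30 minutes, alkylate with 15 mM iodoacetamide for 30 minutes in the dark, then digest with enough mixing to keep the beads suspended.

Otherwise, the trypsin may have digested itself during coupling or storage, and BCA still counts dead enzyme. To tell today, run native BSA, reduced BSA and casein with both beads and soluble trypsin. If the beads clear casein, they're active and just need denatured substrate or longer. If only soluble trypsin does, remake them cold with benzamidine present.

Unless the beads clear reduced BSA, digest tomorrow's samples with soluble trypsin, 1:50 by weight, overnight at 37 °C.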